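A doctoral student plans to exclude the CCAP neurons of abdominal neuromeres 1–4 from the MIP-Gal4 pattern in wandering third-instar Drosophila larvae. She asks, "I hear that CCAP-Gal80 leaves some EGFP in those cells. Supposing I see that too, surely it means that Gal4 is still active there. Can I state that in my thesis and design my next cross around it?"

**What should she expect?** In these larvae, the cells retain some EGFP with CCAP-Gal80 and lose it with Burs-Gal80 or Pburs-Gal80.

**Can she write that Gal4 is still active?** She can call it probable, but no more. The reporter could have been made before Gal80 built up.

**Which cross should she make?** Either explanation leads to the same choice. She should use a bursicon line, and stain wandering larvae beside no-Gal80 controls to confirm that the spared cells contain MIP without EGFP while her targets remain labeled.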